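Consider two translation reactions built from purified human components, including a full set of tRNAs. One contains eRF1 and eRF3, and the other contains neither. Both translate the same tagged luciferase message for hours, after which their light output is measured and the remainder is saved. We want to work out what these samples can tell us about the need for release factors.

A ribosome at a stop codon can terminate, at rate r, or accept a mismatched aminoacyl-tRNA, at rate m. The fraction still waiting after time t is exp[−(r + m)t], and the share of departures due to readthrough is m / (r + m).

With release factors, r greatly exceeds m, so products have normal length. Without them, r approaches zero and the waiting fraction becomes exp(−mt). Predicting darkness assumes that mt stays small. Over hours it may not, and most ribosomes then continue downstream. If luciferase tolerates the extension, the two reactions give similar light.

The readthrough share, however, rises sharply, so length is the informative quantity. For n added codons, the added mass is about 0.11n kDa.

Calculate this for the next in-frame stop and the transcript end. Blot both reactions for an N-terminal tag on a gel resolving those sizes. Since attached tRNA also slows migration, digest an aliquot with RNase A. A resistant shift specific to the omission supports release factor dependence.

This mechanism is inferred, m depends on conditions, and laboratories disagree on the outcome. Test the prediction in your own mixture.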